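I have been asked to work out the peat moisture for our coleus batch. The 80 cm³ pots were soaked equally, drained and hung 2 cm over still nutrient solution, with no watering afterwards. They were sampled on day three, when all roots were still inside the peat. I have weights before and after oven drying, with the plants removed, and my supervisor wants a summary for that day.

Could anything have been resupplying these pots? That happens once roots span the gap and cling together, when as few as three can wick enough solution to keep peat above 70% water by volume. But no roots had emerged at sampling, so there was no wick and I have no reason to split the batch by root connection.

The ordinary calculation will do. For each pot I will divide grams lost in the oven by 80 and multiply by 100. Then I will report the mean and standard deviation, labelled as percent water by volume on day three.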